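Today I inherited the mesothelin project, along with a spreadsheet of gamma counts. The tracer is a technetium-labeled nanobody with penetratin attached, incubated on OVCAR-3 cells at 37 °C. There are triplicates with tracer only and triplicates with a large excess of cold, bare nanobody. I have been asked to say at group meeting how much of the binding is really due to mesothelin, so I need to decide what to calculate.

I'm tempted to subtract and say "at least this much." But bare nanobody might also displace conjugate stuck independently of mesothelin, making that number too high.

I need mesothelin-knockout cells with and without cold nanobody, run beside the parental pair under matching conditions. Then I'll take the fall in parental binding and deduct the fall in knockout binding. Unblocked knockouts alone wouldn't tell me what gets displaced.

The correction is unproven, so I'll check whether both lines end up level after blocking. Meanwhile, my slide will only say "blockable."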